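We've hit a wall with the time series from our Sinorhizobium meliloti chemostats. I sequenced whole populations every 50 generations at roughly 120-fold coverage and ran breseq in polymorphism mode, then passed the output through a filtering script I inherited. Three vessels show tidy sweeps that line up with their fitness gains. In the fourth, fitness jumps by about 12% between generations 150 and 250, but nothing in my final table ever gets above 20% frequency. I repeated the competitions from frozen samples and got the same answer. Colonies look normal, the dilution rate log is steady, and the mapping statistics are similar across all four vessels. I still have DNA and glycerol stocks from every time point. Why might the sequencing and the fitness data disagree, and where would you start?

My best bet is that a sweep happened but your table omits it. Inherited scripts often keep only SNPs and small indels, and S. meliloti has many insertion sequences. Open the unfiltered breseq output for generations 150 to 300 and look for mobile element calls, unassigned junctions and missing coverage. Check too whether the script discards calls at 100%, which would hide a fast sweep.

Next likeliest is an amplification or large deletion between repeats, which may leave no unique junction. Plot depth in 5 to 10 kb windows relative to the ancestor, and compare pSymA and pSymB with the chromosome. Overall mapping statistics can hide these changes.

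The third possibility is several beneficial lineages rising together, none exceeding 20%. Group the low-frequency calls by gene or pathway and see whether their summed frequency tracks fitness.

All three checks take about a day with existing data. Confirm any candidate in your stored DNA by junction PCR or copy number qPCR.

If nothing emerges, compete eight to ten clones from generation 250 and send two or three fit ones, plus the ancestor, for long-read sequencing, which can reveal inversions and replicon fusions. Keep passaging to a minimum, because amplifications can collapse without selection.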